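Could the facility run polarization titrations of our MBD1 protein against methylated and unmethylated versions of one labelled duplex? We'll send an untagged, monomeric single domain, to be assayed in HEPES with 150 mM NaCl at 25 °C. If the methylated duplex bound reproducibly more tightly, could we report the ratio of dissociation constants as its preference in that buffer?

Whenever two targets carry the same charge, indiscriminate attraction can obscure a protein's preference, especially if linked domains pool their grip. This is probably why GST with three MBD1 domains can show essentially none at 150 mM NaCl, yet resolve fully methylated from hemimethylated DNA at 400 mM and 1.5 µM protein. Labs report mixed results, so check that if you ever adopt the tandem.

Pooling requires several domains in one particle, however, and yours has just one. Single domains already show some preference at 150 mM. We'll run the titrations as requested, and you can report the ratio with its uncertainty, stating the buffer and temperature.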